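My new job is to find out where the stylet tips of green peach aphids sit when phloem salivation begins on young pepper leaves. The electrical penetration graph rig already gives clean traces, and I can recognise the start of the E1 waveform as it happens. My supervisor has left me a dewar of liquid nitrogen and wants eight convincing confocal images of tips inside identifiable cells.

My instinct is to douse the aphid, but that would probably wash it off and yank out the very stylets I need to see. I want the leaf between the stream and the insect.

I will mount the attached leaf and the wire contact on one rotatable holder, let the aphid settle on the underside, and turn it to hang below. When E1 starts, I will pour on the top face with the recorder running, so I can verify that the waveform held until freezing.

Powdered dry ice goes on straight away. The leaf then needs 95% ethanol for at least two days at −78.5 °C, at least a day at −20 °C, and slow warming. I must search even the leaves whose aphids have broken off. I will dissect from above to the phloem before trimming and staining, and call ambiguous cells uncertain.

Half to two thirds of tries will still fail, so eight images means at least 16 to 24 freezes, plus spares. This trick comes from experience on thin melon leaves, so I will check retention and tissue preservation on pepper first.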